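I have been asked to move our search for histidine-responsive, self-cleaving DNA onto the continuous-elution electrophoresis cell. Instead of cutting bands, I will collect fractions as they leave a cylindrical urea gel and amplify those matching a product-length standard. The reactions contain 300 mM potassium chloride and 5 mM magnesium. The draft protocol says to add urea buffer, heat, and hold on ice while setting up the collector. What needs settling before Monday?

Those samples cool with potassium still present. Within minutes, intact guanine-rich strands could fold, stay compact despite the urea, and elute with the product. I would be enriching non-catalysts.

I'll quench with 10 mM EDTA, ethanol-precipitate, wash with 70% ethanol, and redissolve in 7 M urea and EDTA without added salt. Once the collector is ready, I'll heat for five minutes at 90 °C and load straight away.

I don't know how likely folding is, so I'll desalt, reheat and promptly rerun any emerging peak beside standards. Truly cut DNA will still run short.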